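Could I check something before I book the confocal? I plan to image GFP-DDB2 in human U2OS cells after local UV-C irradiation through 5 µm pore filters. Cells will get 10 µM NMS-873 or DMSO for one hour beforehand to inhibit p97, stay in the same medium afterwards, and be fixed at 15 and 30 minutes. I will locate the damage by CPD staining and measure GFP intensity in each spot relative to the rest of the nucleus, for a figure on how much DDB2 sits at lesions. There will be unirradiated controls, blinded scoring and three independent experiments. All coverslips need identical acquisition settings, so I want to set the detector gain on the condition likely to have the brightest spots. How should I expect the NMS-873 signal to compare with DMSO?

DDB2 binds UV lesions quickly, is ubiquitinated by its own CUL4 ligase complex, and is then pulled off chromatin by p97 and degraded. NMS-873 should leave arrival intact while slowing removal, so I would expect brighter spots than in DMSO, probably with a wider gap at 30 minutes. Since the drug stays in the medium, recovery from inhibition isn't a worry.

Your detector sees absolute brightness, though, while your figure reports a ratio. Protecting DDB2 from degradation could raise the surrounding nuclear signal too, making the ratio change modest even when the spots are close to saturation. Clipping those spots would shrink the difference further. GFP also glows whether DDB2 is working or simply stuck, but that is fine for a figure about how much sits at lesions.

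The bigger risk lies between fixation and imaging. The usual CPD antibodies recognise lesions in single-stranded DNA, so staining normally includes hydrochloric acid or sodium hydroxide. Either can unfold GFP and destroy much of its fluorescence, even in fixed cells. You could then have excellent CPD spots over a green channel that is largely autofluorescence, pushing both ratios towards one. Your unirradiated controls have no spots to lose, and blinding and repeats would not restore the signal. You haven't said how you denature, so you may already have a gentle method, but a gain chosen on an undenatured coverslip could be badly wrong.

I am fairly confident that NMS-873 will give the brighter spots, although I couldn't tell you by how much. Before booking, put one irradiated coverslip through the complete CPD protocol to check that the GFP spots survive. If they fade, stain with anti-GFP and refix before denaturing, doing the same for every sample. Then set the gain on the fully processed 30 minute NMS-873 coverslip, leaving enough headroom in case the 15 minute spots turn out a little brighter.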